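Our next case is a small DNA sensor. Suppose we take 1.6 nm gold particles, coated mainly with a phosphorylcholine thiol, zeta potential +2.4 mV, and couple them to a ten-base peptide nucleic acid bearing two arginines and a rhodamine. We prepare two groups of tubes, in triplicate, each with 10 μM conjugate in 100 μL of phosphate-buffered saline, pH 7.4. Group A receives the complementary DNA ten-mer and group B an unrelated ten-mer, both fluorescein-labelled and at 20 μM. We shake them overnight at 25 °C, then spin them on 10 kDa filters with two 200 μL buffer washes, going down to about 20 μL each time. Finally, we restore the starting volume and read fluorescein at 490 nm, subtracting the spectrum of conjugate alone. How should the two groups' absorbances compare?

We need to follow what could keep fluorescein above the filter. The gold core alone weighs roughly 25 kDa, so the conjugate stays. A ten-base PNA–DNA duplex should normally be stable at 25 °C at these concentrations, so complementary DNA stays with it.

Could the arginines hold unrelated DNA too? To erase the contrast, they would have to bind nearly as well as ten base pairs through two washes. We have only two charges per PNA, a nearly neutral particle, an antifouling zwitterionic coat and roughly 150 mM salt screening the attraction. Electrostatic sticking, even helped by dye stacking, should be minor.

Could the membrane retain free DNA? The labelled strand is about 3.5 kDa and should mostly pass. Ideally, our spins leave one fifth, then one eleventh, then one eleventh again, or about 0.03 μM after restoring the volume. Even tenfold worse clearance leaves little beside several micromolar of duplex.

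Finally, gold and rhodamine can quench fluorescein emission, but we are measuring absorbance. Their own absorption is subtracted, and pH 7.4 keeps fluorescein mostly in its strongly absorbing form. Small spectral shifts on binding would not erase the difference.

Group A should therefore absorb clearly more at 490 nm than group B, reflecting sequence-specific hybridisation. With 10 μM accessible PNA, we would expect up to roughly 0.7 absorbance units per centimetre of path, somewhat less with incomplete binding or recovery, while B should sit near baseline.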